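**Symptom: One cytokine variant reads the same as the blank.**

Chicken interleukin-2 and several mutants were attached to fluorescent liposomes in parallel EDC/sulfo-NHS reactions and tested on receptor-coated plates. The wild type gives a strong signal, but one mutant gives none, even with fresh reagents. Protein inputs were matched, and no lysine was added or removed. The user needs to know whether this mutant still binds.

Each mutant went through its own random coupling reaction. Substitutions outside lysines can erase a working protein's signal, probably by changing how much attaches and which way it faces. Adding more protein may not help.

Put an identical Avi-tag on the wild type and every mutant, away from the receptor-binding surface. Biotinylate with BirA, remove free biotin, and verify labeling. Load equal molar amounts onto one batch of neutravidin liposomes, staying at or below the titration peak. Leave the mutant unclassified until this assay, or biolayer interferometry with uncoupled protein, settles it.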